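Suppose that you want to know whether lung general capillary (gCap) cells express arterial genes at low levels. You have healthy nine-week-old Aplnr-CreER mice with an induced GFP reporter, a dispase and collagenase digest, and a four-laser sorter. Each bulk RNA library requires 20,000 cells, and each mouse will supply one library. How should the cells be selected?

The signal sought is faint in the target and strong in its neighbors. In any pooled assay, a little from every cell is indistinguishable from a lot from a few, so even a fairly selective label can mislead. Here, a handful of GFP⁺ arterial cells could create the appearance of weak arterial expression throughout the capillaries.

Aplnr-CreER supplies such cells. Although it chiefly labels gCap cells, about one labeled cell in twenty-five lies in an artery or vein, and adjoining arterioles are probably labeled too. That tissue estimate is not a measurement of sort purity. CD31⁺ GFP⁺ cells are therefore gCap-enriched, however much Gpihbp1 they contain.

Begin with live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets. Add candidate gates that reject CD157⁺ venous cells and retain Kit-high cells, placing the boundaries with fluorescence-minus-one controls. Kit may be graded along the vessel, so validate by sorting the parent, candidate and rejected fractions. Gja5 and Slc6a2 should decline in the candidate. Tighten until they level off or the yield approaches 20,000 cells. Because residual arterial signal is the very thing in question, profile a pilot at single-cell resolution to see which cells carry it.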